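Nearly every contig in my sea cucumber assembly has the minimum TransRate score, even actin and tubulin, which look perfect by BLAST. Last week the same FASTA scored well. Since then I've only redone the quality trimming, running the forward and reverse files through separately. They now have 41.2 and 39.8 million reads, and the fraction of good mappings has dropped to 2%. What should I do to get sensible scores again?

Your read files are almost certainly out of sync. Trimming them separately discarded different reads from each, and the aligner pairs reads by their position in the file. Most supposed mates now come from unrelated transcripts, so even perfect contigs get the minimum score.

Go back to the raw reads and trim both files together, using fastp, Trim Galore with --paired, or Trimmomatic PE. Adapter removal, gentle quality trimming at about Q5 to Q10 and a minimum length of 36 bases are plenty. Give TransRate only the two paired outputs, leaving out the orphans. If you no longer have the raw reads, repair.sh from BBTools will match up the trimmed ones by name.

Before rerunning, check that the read counts are identical and that IDs match at both the start and end of the files. Don't just cut the longer file down, since the missing reads are scattered throughout. Use a fresh output directory so that TransRate can't reuse the bad alignments.

Good mappings should return to roughly last week's level, with no need to reassemble. If they don't, run last week's reads as a control to separate a trimming problem from a change in the command or software. Redo any other paired analysis that used the mismatched files too.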